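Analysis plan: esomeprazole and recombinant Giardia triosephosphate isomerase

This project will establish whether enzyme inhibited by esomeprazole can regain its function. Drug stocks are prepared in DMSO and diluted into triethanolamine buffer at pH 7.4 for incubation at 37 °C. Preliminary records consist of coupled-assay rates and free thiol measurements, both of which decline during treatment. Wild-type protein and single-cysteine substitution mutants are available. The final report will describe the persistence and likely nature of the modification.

Rationale. Acid-activated drug forms disulfides that dithiothreitol (DTT) cleaves. Our incubations include no activation, so assuming that chemistry could greatly overstate recovery. Reduction-resistant adducts are plausible, probably with cysteine sulfur bonded to benzimidazole C2.

Drug preparation. We will document the pH history of every solution. Unacidified and acid-activated preparations will both be tested at a final pH of 7.4.

Kinetics. Time courses at several excess drug concentrations will be fitted to A(t) = A₀exp(−kt). Regressing k on concentration will give the second-order constant and guide sampling times.

Primary outcome. Separate aliquots will receive 5 mM DTT at approximately 75%, 50% and 20% residual activity and will be followed beside a DTT-free reaction. Reversal is defined as a rise above the activity at addition. A plateau will be scored as quenching of free drug, however far it lies above the DTT-free curve. The earliest addition will help distinguish stable modification from accumulating damage.

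Thiol counts. Samples taken before and after 15 minutes with 5 mM DTT will be centrifuged, desalted and reassayed for protein, since precipitation and residual DTT distort the count. Using Ellman's reagent in SDS and a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration).

Interpretation. Restoration of both outcomes will support a disulfide. Restoration of thiols alone will suggest structural damage, and restoration of neither will suggest a reduction-resistant adduct. The mutants will identify which cysteine accounts for inactivation, as some modified sites may be harmless.

Structural checks. Circular dichroism and size exclusion will assess unfolding and dissociation. Tandem mass spectra of DTT-treated protein will be searched for two-ring and benzimidazole-only adducts using independently calculated shifts, including +146.05 Da for simple methoxybenzimidazolyl substitution.

Limitations. Evidence for the C2 linkage is indirect, so any assignment will be provisional. Reduction will be repeated under denaturing conditions to test for an inaccessible disulfide.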